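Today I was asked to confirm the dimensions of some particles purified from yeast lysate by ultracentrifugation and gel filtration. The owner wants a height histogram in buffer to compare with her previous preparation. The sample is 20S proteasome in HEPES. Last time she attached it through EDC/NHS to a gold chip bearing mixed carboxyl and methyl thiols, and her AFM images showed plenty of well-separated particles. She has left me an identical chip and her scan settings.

I will use her chip and settings. This coupling surface would worry me with membrane vesicles, which can flatten on it and come out undersized, possibly through rupture or selective capture. Those I would put on poly-L-lysine/glutaraldehyde mica. But the 20S proteasome is a rigid protein barrel without a membrane, so changing supports should make little difference to its dimensions. I will couple it as before, rinse, tap gently in buffer, and measure about 100 heights above the local background. Then I can compare histograms directly, allowing for barrels standing upright or lying sideways.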